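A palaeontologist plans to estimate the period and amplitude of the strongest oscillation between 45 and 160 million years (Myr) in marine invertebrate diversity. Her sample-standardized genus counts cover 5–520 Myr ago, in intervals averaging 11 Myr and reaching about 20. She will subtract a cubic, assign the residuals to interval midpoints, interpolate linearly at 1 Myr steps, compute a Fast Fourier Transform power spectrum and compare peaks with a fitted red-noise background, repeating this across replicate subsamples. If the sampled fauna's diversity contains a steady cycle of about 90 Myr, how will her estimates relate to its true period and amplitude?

I first wonder whether interpolating uneven intervals could move or hide the peak. A 90 Myr cycle gets about eight samples per turn, and four or five even where intervals are longest, so it is adequately sampled. Interpolation strongly suppresses short periods, which can distort the fitted background, but it should barely shift this peak. A cubic also cannot absorb much of nearly six cycles.

How much amplitude is smoothed away? If I treat each count as an interval average, binning and interpolation together retain roughly 93% at 11 Myr spacing and 78% at 20 Myr. Across the record, I expect a loss of around a tenth.

The Fourier grid matters too. A 515 Myr record gives neighbouring periods near 86 and 103 Myr, so an unpadded transform would peak near 86, and reading only that bin would lose roughly another tenth. Zero-padding or fitting a sinusoid avoids this.

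I therefore expect her to recover the period to within roughly 5 Myr, noise permitting, with an amplitude about 10% low, or 20% low from a single unpadded bin. Passing synthetic cycles and red noise through her actual intervals would calibrate both that modest loss and the significance threshold.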